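Dear student,

A hurried psychologist might decide that a left rubber hand feels as much one's own as a right one, when brushed beside a visible right hand. But that can come from averaging two questions. The sense of owning it falls, while the sense of being touched on both hands stays high and props up the score.

A genomicist might similarly dismiss a regulator because, across a whole tissue, variants affecting chromatin seldom hit its binding sites. Within one cell type's regions, the association can be clear. Both have let unresponsive material smother a response. That brings me to your plan.

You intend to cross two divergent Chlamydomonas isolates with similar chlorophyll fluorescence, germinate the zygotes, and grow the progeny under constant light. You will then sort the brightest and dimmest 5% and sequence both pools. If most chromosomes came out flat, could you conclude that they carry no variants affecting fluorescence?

Each chromosome stretch is your averaged questionnaire, or your whole tissue, and its alleles are the separate items. If they act in opposite directions, you could declare empty a region holding two real loci. Unlike those researchers, you can't fix this at the computer, since the alleles must be parted in living cells.

In yeast, intercrossing without selection can bring more loci to light while also narrowing them, probably because such opposition is frequent. Labs disagree about the benefit, and for your alga it is only my suspicion. Please test it before spending time on repeat sorts, which mostly strengthen what is already visible. Save some first-generation progeny, and take a large, unselected population through two more rounds of random mating and meiosis. Sort both alike, keep the sign of each frequency difference, and look for reproducible, opposite peaks in formerly flat regions.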